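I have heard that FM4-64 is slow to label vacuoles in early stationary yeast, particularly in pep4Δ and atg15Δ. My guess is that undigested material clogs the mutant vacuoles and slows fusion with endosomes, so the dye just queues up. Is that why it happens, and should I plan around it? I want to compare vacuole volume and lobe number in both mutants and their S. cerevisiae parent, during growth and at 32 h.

Yes, plan around it, but the cause has not been identified. Your explanation is one possibility. The cells might also be stalled or dying, so do not assume that a queue will clear.

The general slowing in early stationary phase is something that has been reported. Both mutants do lag behind wild type at that stage, with many cells showing plasma membrane and punctate dye 3 h after washout. That is known for one background at least, after about 32 h at 30 °C in synthetic glucose medium with casamino acids, starting from OD600 0.2. Whether growing mutants lag is an open question, so inspect those too. Puncta counted as lobes would inflate number and shrink mean volume.

Give 2 µM dye for 5 min, wash, and chase growing cells for 0.5 h and older ones for 3 h. Count clean rims in each mutant alongside its same-age parent. Where many cells are unfinished, 5 h is worth a try, kept only if it helps and started earlier so that imaging still falls at 32 h. For persistently incomplete samples, check viability, report the proportion affected, and take volume and lobe number from another validated vacuolar marker.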